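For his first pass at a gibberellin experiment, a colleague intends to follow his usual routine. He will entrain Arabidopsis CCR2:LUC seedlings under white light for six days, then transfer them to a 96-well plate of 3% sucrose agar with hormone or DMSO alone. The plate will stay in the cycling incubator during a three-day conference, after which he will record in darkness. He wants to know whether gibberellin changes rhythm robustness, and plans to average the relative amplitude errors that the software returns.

The main flaw is the conference gap. Extra light/dark cycles in the wells make these seedlings' later rhythms in darkness progressively more damped and less precise. Three cycles also delay phase by about three hours, and he should expect around a quarter of seedlings to fail curve fitting. His groups would be matched, but he would be judging the hormone against an already weakened control.

His averaging would then conceal part of the damage. The software returns values only for traces it can fit, so the weakest seedlings vanish from the mean. If gibberellin changes how many fail, the comparison is distorted too.

He should fit by FFT-NLLS and enter a relative amplitude error of 1, the unreliable end of the scale, for every failure. For each treatment, he should present that mean together with the fitted-only mean and the percentage of failed fits.

Leaving the same seedlings on growth plates until he returns is not an assured fix, because their greater age could be the cause. He should sow three days later, transfer both groups at six days old on his first afternoon back, and start recording at that dusk.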